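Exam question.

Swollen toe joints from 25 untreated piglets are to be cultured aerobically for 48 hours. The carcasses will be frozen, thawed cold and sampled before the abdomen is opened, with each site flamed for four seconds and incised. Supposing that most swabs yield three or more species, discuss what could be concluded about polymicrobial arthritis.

Model answer. The sample is collected across a heavily colonised surface that has been only briefly heated. Short treatments can leave survivors, probably in sheltered spots, and these are then counted as inhabitants of the tissue beneath. Here the hairy, folded skin of the toes can contribute several species to a swab. Mixed infection would be overestimated, and a single true pathogen might be overgrown. The result therefore cannot establish polymicrobial disease.

Flaming should be preceded by disinfection of the cleaned skin with 70% alcohol. Once the site is dry and the alcohol has been put away, it is flamed for 2–4 seconds and opened with a fresh blade. Limited evidence suggests that this reduces mixed growth considerably, without abolishing it. A normal-looking opposite toe joint should therefore be sampled first. Equally frequent mixtures in those controls would point towards contamination.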